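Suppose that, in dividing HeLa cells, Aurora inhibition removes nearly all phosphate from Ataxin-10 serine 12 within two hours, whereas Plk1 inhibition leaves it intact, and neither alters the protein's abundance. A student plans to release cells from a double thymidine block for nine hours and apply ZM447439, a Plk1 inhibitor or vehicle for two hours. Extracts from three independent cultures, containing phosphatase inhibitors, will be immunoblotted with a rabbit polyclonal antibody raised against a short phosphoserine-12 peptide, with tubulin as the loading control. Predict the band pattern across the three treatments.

The antibody is the first reagent that could do more than intended. Immunisation with a phosphopeptide can also raise antibodies to the unmodified sequence, and these would leave a band after serine 12 had lost its phosphate. To erase the contrast, however, they would have to supply most of the signal. A short peptide concentrates the response around the modified residue, and such reagents are normally purified for phosphate selectivity, so a faint residual band is more plausible than an unchanged one. A phosphatase-treated extract would show the size of that background.

The drugs also alter cell-cycle progression. Nine hours after release, many cells are approaching or entering mitosis. Plk1 inhibition holds them in prometaphase, whereas ZM447439 weakens the spindle checkpoint and permits mitotic exit. These shifts could slightly strengthen the Plk1-inhibited band and weaken the ZM447439 band, which would not reverse the pattern. Rounded cells should be collected with the attached ones so that rinsing does not discard the relevant population.

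Thymidine has been washed out and is common to all samples, as is the solvent. The phosphatase inhibitors preserve the state at lysis and cannot restore phosphate already removed, while tubulin abundance should change little in two hours.

The expected blot has a clear phospho-Ataxin-10 band at roughly 53 kDa with vehicle, a faint or absent band with ZM447439, and a band of about the vehicle intensity with the Plk1 inhibitor. Tubulin should be even across the lanes, and the pattern should recur in all three cultures.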